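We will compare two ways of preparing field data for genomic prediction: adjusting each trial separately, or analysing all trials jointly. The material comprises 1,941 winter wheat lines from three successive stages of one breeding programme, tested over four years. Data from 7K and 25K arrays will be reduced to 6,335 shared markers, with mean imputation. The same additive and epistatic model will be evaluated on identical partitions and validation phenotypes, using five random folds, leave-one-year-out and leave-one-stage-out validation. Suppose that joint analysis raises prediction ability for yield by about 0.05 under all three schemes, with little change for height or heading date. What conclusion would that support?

There is a good reason for the two preparations to differ. Later-stage trials contain selected, better lines, so adjusting each trial separately can remove real genetic differences along with the environmental effect. Joint analysis uses shared lines and checks to put trials on a common scale. Yield should benefit most because it is strongly selected and environmentally sensitive, whereas height and heading date are already measured fairly reliably.

I did consider whether population structure could create the gain. If stages or years form distinct genetic groups, markers can earn prediction ability just by recognising group means, and joint analysis preserves those means. That could flatter random folds. However, when you calculate the correlation within a held-out stage, differences between stage means cannot contribute directly, and the same holds for years. A gain driven by structure should shrink markedly under those schemes, yet yours stays at about 0.05. Successive stages of one programme are also closely related, and both methods use the same lines and markers. Structure may affect the absolute abilities, but is an unlikely explanation for the difference.

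The other question is whether joint adjustment passes validation information into training. That would matter if a held-out line's own plots contributed to a training value for that same line. With partitions made by line, the remaining route is through shared trial effects, each estimated from many entries, which is unlikely to supply 0.05. Just keep lines that span stages or years on one side of each split.

The result would support concluding that joint analysis gives better training phenotypes for yield in this programme, with a modest, useful gain that carries over to unseen years and stages. I would adopt it as the default, expecting little benefit for height or heading date. The size of the gain in other programmes would depend on how well their trials are connected.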